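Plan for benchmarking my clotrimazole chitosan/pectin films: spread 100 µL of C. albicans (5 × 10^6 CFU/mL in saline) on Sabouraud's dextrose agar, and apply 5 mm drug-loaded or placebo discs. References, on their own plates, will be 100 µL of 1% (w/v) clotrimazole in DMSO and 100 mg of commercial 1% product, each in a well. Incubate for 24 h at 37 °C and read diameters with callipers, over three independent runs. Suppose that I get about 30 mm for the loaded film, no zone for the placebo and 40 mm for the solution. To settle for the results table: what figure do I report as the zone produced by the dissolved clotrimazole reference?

The one thing that could undermine attributing that zone to clotrimazole is the solvent. Your placebo disc controls for the film, but it says nothing about 100 µL of neat DMSO, which can inhibit Candida at concentrations of several percent and above. To set the diameter, though, DMSO would have to remain inhibitory about 20 mm from the centre of the well. In agar roughly 4 mm deep, a 40 mm circle contains about 5 mL, so the average would be around 2% even if all the solvent stayed inside it, and the concentration at the edge would be well below that. I would expect DMSO alone to give no zone or a narrow rim around the well. The same well holds 1 mg of clotrimazole, which inhibits susceptible C. albicans at around a microgram per millilitre or less, so the drug will determine the outer edge. A DMSO-only well would document this, but its diameter should not be subtracted, because zones are not additive.

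Clotrimazole will also partly precipitate as the DMSO mixes with the water in the agar, and the solvent may help its initial spread. That is part of how this reference behaves, and it does not invalidate the measurement. It does mean that 30 mm against 40 mm cannot be read as the film having 75% of the potency, particularly with different doses and a disc compared with a well.

Report the measured diameter, about 40 mm, as the mean and standard deviation of your three runs, with no solvent correction. Label it as clotrimazole 1% (w/v) in DMSO, 100 µL (1 mg) per well, and state the well diameter and that the figure includes it.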